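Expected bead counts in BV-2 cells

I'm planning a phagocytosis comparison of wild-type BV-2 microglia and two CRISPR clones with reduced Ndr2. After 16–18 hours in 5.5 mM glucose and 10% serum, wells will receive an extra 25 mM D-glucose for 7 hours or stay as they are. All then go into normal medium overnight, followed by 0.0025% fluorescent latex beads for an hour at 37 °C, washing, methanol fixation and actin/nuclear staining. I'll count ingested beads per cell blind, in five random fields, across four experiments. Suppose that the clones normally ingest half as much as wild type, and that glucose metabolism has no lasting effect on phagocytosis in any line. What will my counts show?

Your extra glucose adds about 25 mOsm to roughly 300, a rise of 8%. Cells correct such a modest volume change within minutes to hours, and yours then have a night in normal medium. Osmotic stress would have to leave a lasting defect to change the counts, which is unlikely at this dose.

Bead supply could matter if it ran out or saturated the cells. Assuming 1 µm beads and 0.0025% solids, you have roughly 45 million per mL, or hundreds per cell at ordinary densities. They settle only about 0.1 mm in an hour, so each cell should meet a few. Neither depletion nor saturation is likely, although slow delivery could soften the difference between lines.

Surface-bound beads could also narrow that difference, but they would have to rival the ingested ones after washing to obscure it seriously. Check a few optical sections, and use an actin antibody, since phalloidin works poorly after methanol.

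You should see both clones at about half the wild-type beads per cell, with essentially no difference between glucose-treated and untreated wells within any line. If wild type averages two beads per cell, for example, expect about one in each clone under both conditions.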